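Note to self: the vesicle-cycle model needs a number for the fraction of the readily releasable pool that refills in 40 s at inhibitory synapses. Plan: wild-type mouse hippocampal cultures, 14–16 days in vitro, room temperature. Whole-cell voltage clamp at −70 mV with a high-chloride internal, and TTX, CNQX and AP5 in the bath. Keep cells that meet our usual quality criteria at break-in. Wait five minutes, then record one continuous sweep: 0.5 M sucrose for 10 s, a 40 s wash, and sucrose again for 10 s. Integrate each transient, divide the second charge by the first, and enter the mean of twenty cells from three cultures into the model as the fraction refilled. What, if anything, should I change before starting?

The model will receive a ratio of two charges, which represents refilling only if each vesicle yields the same recorded charge during both applications. With TTX, CNQX and AP5 present, spikes and glutamatergic currents should contribute little.

The first sucrose application should largely empty the pool, but some vesicles will reprime and fuse within those ten seconds. Integrating the transient above the late plateau, identically for both responses, deals reasonably with that. The released GABA then binds receptors, diffuses away or is taken up. Some receptors will desensitize, but most should recover during a 40 s wash.

Chloride next leaves through the open channels, which could lower its driving force. However, the pipette has had five minutes to load the cell and keeps resupplying it during the wash, so I expect little depletion to persist.

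The current must then pass through the access resistance, where part of the command voltage is lost. For illustration, 2 nA through 10 megohms costs 20 mV out of roughly 70 mV. Meanwhile, sucrose draws water out of the cell, and shrinking and reswelling can change the access at the pipette tip. That disturbance falls between the two measurements. A rise would reduce the second charge and look like incomplete refilling, and averaging twenty cells would not remove a shared bias. Quality was judged only at break-in, and the continuous sweep as planned contains nothing that would reliably reveal the change.

I will keep the design but embed small voltage steps just before each sucrose application and after the final washout, to measure access resistance and leak. I will accept only cells whose access stays low and within a limit fixed beforehand, about 15 percent. Drift is a risk here and may prove small, but I am fairly confident that this addition is worth making before the number enters the model.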